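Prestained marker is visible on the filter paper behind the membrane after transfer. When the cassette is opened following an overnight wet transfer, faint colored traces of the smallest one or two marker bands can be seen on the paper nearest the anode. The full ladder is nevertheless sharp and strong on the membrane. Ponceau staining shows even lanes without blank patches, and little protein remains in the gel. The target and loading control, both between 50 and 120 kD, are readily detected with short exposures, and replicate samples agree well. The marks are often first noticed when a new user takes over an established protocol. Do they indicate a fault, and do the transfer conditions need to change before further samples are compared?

There is no fault, and the conditions can stay as they are. Small proteins transfer fastest, and a little commonly passes through the membrane overnight. The strong ladder, even Ponceau staining and agreeing replicates show that transfer is working for 50 to 120 kD proteins, so carry on comparing samples. A note in the protocol will reassure the next user.

If you later study a protein below about 20 kD, use a 0.2 µm membrane and a shorter transfer.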